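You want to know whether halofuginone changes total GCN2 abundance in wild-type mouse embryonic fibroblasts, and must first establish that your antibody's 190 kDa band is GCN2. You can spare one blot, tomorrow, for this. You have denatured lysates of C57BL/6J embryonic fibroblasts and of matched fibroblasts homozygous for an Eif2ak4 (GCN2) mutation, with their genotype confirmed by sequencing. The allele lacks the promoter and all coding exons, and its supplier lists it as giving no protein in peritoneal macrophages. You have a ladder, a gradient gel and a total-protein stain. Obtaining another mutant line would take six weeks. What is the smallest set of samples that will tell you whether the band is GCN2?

A band at 190 kDa is about the right size for GCN2, but size alone cannot identify it, because an antibody may bind an unrelated protein of similar mass. The useful test is whether the band disappears from otherwise similar cells that cannot make GCN2. So we need to ask whether your mutant fibroblasts really are such cells.

The supplier's statement concerns macrophages, which deserves a moment's thought. Some mutations remove only one exon, and a different cell type may splice around the gap or use another start site, leaving a protein the antibody still sees. Here, though, the promoter and every coding exon are gone, so no cell type has anything to make GCN2 from. Sequencing has confirmed the genotype of your own cells, and waiting six weeks for another line would add little.

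Next, could the band vanish for the wrong reason? An underloaded lane or a patch of poor transfer could do that, especially with a large protein. Your total-protein stain checks both on the same membrane, without using an extra sample. Losing GCN2 might also lower some other protein, but that protein would have to be the same size, bind your antibody and disappear almost completely, which is a remote coincidence in matched cells.

You do not need halofuginone-treated samples yet. GCN2 is present in untreated fibroblasts, and whether the drug changes its amount is the question that comes after identifying the band.

Run two samples tomorrow, wild-type and mutant lysate at equal protein loads, beside the ladder. Use the total-protein stain to confirm comparable loading and transfer near 190 kDa. If the band is clear in wild type and absent in the mutant, you can be confident it is GCN2. Any signal remaining in the mutant is something else.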